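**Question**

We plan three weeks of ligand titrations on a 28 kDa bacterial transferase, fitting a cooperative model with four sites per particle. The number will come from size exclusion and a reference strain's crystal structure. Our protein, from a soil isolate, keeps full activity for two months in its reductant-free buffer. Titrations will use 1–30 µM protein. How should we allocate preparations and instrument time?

**Model answer**

Decay over the three weeks is the usual worry, but the enzyme stays active much longer.

The weak point is that every fit inherits an identity assigned from one measure of mobility. When related forms move alike, they are recorded as the single anticipated form, and replication repeats the error. On brain blots, for instance, full-length amyloid precursor protein runs with the secreted form and inflates its estimate, however many lanes are loaded.

Here the anticipated form is the reference strain's tetramer. A hexamer can elute at that apparent mass, giving both a whole number and agreement with the crystal. We might then fit four sites to a six-site particle, or to a mixture that changes between titrations, and obtain precise but misleading cooperativity constants.

Reserve the first days for establishing the assembly. Compare the isolate's sequence with the structure's, since one cysteine can change the state. Run each preparation on SDS-PAGE with and without reductant, and if dimers appear, compare native masses with and without DTT. Use native mass spectrometry in volatile buffer at 1, 5 and 30 µM, checked by multi-angle light scattering in the titration buffer. Only then fix the model and divide the remaining time among independent preparations, holding their redox state constant.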